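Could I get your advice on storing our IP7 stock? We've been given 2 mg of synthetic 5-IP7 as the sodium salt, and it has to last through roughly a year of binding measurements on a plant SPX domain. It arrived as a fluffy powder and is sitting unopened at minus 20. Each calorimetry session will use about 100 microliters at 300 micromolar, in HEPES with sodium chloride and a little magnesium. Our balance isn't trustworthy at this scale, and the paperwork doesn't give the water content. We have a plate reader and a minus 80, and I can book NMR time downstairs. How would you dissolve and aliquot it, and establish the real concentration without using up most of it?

Dissolve the whole lot without weighing it and measure the concentration by phosphorus NMR, which consumes almost nothing. Expect roughly 1.5 to 2 micromoles, enough for about 50 sessions at 30 nanomoles each.

1. Warm the vial unopened to room temperature and spin the powder down. Add 600 microliters of cold ultrapure water containing 10% D2O, giving about 3 mM. Check that a tiny drop is near pH 7, since acid promotes hydrolysis.
2. Record a quantitative spectrum against a known phosphorus standard in a calibrated coaxial insert. Use inverse-gated decoupling and a delay of at least five times the longest T1. Divide the total IP7 integral by seven, and check for free phosphate, which suggests breakdown.
3. Recover the sample and freeze 12 microliter single-use aliquots in tightly sealed, low-binding tubes at minus 80, where they should last the year.
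4. Dilute into the protein's dialysis buffer on the day, matching the added water and D2O in the protein sample to limit dilution heats. Keep magnesium out of the stock, as it encourages precipitation and hydrolysis.

If the NMR peaks are too broad, ash triplicate 1 microliter portions and measure phosphate with malachite green on your plate reader, diluting into range. Subtract an undigested control and divide by seven. This also counts contaminating IP6, so check purity with a few nanomoles on a toluidine blue stained polyacrylamide gel.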